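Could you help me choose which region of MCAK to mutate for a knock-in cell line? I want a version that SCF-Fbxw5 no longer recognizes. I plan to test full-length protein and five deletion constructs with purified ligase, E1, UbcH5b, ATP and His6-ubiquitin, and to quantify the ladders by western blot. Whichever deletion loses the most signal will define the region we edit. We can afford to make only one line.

Your choice of region rests on a substrate ranking, so do the mapping with untagged ubiquitin. Full-length MCAK is modified weakly by this ligase with His6-ubiquitin and much more rapidly with untagged. Your planned reference would already be faint, leaving little room to see a real loss. Nor can you assume that every deletion would be slowed equally, since it remains unclear whether the effect depends on the substrate or reflects a generally less active reagent.

1. Give each construct, at 0.2 µM, the same mixture of 75 µM untagged ubiquitin, 170 nM E1, 1 µM UbcH5b and 0.15 µM neddylated SCF-Fbxw5.
2. Pair each reaction with one that omits the ligase.
3. Add ATP and hold at 30°C, sampling at intervals up to 45 minutes.
4. Blot for MCAK with an antibody whose epitope survives in all six proteins.
5. Work out the ligase-dependent fraction modified, and compare each deletion with full-length protein before the latter plateaus.
6. Check folding and ligase binding for any deletion that loses activity. Removing acceptor lysines can also weaken a ladder without affecting recognition.

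Changing the E2 is no substitute for changing the ubiquitin. Cdc34 is much more efficient on MCAK, but the His6-ubiquitin slowdown occurs with it too.

If you have a reason to retain the tagged stock, compare it with an equal concentration of untagged ubiquitin on all the weak constructs and a strong one. Match the E2 and the pre-plateau times, and keep the ligase omissions. When just some constructs lag, redo the map with untagged ubiquitin. When all lag, change over or validate a new stock. When none lags, keep the stock for those reactions and seek the weakness elsewhere.

Commit your cell line to a region whose removal reduces both ligase binding and modification with untagged ubiquitin.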